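What else could have earned a high score? DNA vectors are often ranked by the percentage of cells that they make glow. A vector carrying a brighter fluorescent protein can come first without delivering more DNA, probably because its weakly expressing cells still show above the background.

Similarly, a protein chain emerging from a ribosome should accept more of a bulky label when stretched out. Yet each construct has its own labelling ceiling, possibly because of shielding, so a compact chain can outscore an extended one. Both rankings reward a trait that nobody meant to measure.

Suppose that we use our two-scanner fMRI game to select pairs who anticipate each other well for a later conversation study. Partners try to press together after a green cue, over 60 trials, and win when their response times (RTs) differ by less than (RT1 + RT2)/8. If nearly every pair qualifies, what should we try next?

This score also has a second contributor, and selecting on it will favour whoever has plenty of that. Wins correspond to glowing cells or attached label, while the natural similarity of quick reactions corresponds to brightness or a high ceiling. We could therefore recruit pairs who ignore each other entirely. A reporter can be standardised, but players choose their own speed, so we must change their incentive.

Under the usual rule, two people can win just by reacting as fast as possible. Results differ between labs, and the remedy rests on limited piloting, so test it here.

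1. For each RT below 1.6 s, compute A = (exp(RT) − 1)/2.5, working in seconds. Otherwise, set A = RT.
2. Award a win when the raw gap is below (A1 + A2)/8.
3. Tell players that responding quickly makes the task harder. Withhold the formula and breakpoint.
4. Have some pilot pairs race and others coordinate. If racers win as often, narrow the fast margins further, keeping the curve smooth.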